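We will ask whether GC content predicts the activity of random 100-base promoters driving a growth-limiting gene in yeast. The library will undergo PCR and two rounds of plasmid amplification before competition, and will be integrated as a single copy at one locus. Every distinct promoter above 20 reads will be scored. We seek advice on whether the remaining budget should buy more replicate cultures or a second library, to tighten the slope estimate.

Review: Variation in copy number would be the usual objection, but single-copy integration removes it.

The budget decision rests on the number of independent observations left after several copying steps. Errors in copying create clusters of similar items, and treating these as unrelated makes an estimate look better supported than it is.

Such families occur in random peptide libraries, and I suspect that they could occur here. One promoter with many variants could drag the slope towards its own combination of GC content and activity. The applicants might then judge their diversity ample and buy replicates, which would only remeasure the same relatives.

I recommend sequencing the stock before committing the money. With equal base frequencies, unrelated promoters should differ at about 75 positions, so near matches would reveal kinship. The applicants should cluster by single linkage at a stable cutoff and project the slope's precision from the number of families. If too few families limit precision, they should build the second library, and if measurement noise does, add cultures. The final regression should include family as a random effect and be confirmed with one precisely measured representative per family.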